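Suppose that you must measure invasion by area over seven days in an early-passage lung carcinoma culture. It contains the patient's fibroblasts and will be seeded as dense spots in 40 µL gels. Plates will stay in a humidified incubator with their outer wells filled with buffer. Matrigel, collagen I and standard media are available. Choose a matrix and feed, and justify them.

Model answer: Evaporation is the obvious concern with such small volumes, but the humidity and buffer-filled border address it.

More important is that the specimen includes cells able to deform their surroundings. Given fibres to grip, these can compact a soft scaffold, carrying their neighbours inward.

Dense head and neck tumour cultures destroy collagen-supplemented Matrigel in about five days, probably through fibroblast traction. Lung fibroblasts may do likewise, in which case day-seven area would understate invasion. This is a suspicion, to be tested by following untreated gels with and without collagen for the whole week.

I would therefore start without collagen I, using pure Matrigel at 4 mg/mL, and supply the invasive stimulus in the feed. The head and neck recipe is complete endothelial growth medium mixed 1:1 with filtered fibroblast-conditioned medium. Before adopting it for lung, I would require the pilot to show irregular outgrowth, no gel retraction, and both populations persisting on E-cadherin and vimentin staining.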